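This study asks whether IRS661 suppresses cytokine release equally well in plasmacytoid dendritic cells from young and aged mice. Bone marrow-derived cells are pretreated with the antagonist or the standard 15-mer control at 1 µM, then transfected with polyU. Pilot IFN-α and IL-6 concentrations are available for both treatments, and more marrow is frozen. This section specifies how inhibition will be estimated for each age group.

Simply dividing the pilot antagonist values by the control values could credit IRS661 with removing IL-6 that the control had added. The standard 15-mer can induce IL-6 and IFN-α unaided and can amplify the IL-6 response to polyU. It may barely alter polyU-driven IFN-α, so that readout cannot clear it. We will proceed as follows in both age groups.

1. We will obtain two fully phosphorothioated 20-mer scrambles with the base composition of IRS661. Each will lack its 5′ inhibitory motif, with no new CpG dinucleotides or guanine runs.
2. Scrambles and antagonist will all be used at 1 µM. Any dose increase will require fresh validation, since the backbone can inhibit at higher concentrations.
3. Vehicle, each scramble and IRS661 will be tested in medium alone, with transfection reagent alone, and with complexed polyU.
4. IL-6 and IFN-α will be measured in every well, including those without polyU, where stimulation by an oligo is easiest to recognize.
5. A scramble will pass only if both cytokines remain at baseline without polyU and match vehicle with it. Across independent cultures, the stimulated scramble-to-vehicle ratio must be near one, with uncertainty much smaller than the age difference we seek. We will replace a stimulatory scramble and titrate down an inhibitory one, keeping the antagonist equimolar.
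6. Inhibition will be calculated as 1 − (A − B)/(V − B), where A is the stimulated antagonist value, V is stimulated vehicle and B is unstimulated vehicle. We will then substitute the stimulated scramble value for V. Disagreement will indicate that the control is affecting the estimate, and we will resolve it before comparing ages.

The evidence for stimulation by the 15-mer is narrow, and its mechanism is unknown. Scrambling does not guarantee inactivity either, so acceptance will rest on our own plates.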